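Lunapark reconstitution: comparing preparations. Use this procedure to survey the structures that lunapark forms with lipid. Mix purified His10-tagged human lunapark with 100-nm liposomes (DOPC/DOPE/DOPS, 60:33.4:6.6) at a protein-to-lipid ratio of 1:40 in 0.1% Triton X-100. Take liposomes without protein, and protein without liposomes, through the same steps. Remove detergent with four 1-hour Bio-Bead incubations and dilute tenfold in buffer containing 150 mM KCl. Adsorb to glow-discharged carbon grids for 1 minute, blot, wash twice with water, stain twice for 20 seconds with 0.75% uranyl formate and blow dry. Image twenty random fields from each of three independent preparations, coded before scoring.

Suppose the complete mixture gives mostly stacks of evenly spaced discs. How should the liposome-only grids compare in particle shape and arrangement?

The particles are dried in uranyl stain, which can flatten vesicles and draw phospholipid surfaces together. Could that produce stacks on the liposome-only grids too? It would have to turn rounded vesicles into discs and align them at a constant spacing across most of the sample. Drying ordinarily gives collapsed vesicles and irregular overlaps. Here the sample is also diluted, adsorbed and washed before it meets the stain, leaving little free material to pile up, and uranyl formate fixes adsorbed particles quickly. Both samples contain the same lipids and receive the same treatment, so staining alone would not explain a consistent difference between them.

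Expect the liposome-only grids to show mostly separate, roughly round vesicles, often flattened, creased or cup-shaped. Diameters should be on the order of 100 nm, with a broader spread than in the starting liposomes because detergent has been added and removed. Some vesicles will touch or form loose clumps, but runs of evenly spaced discs should be rare or absent. The protein-only grids should show small particles and perhaps some irregular aggregates.

While the images are still coded, apply one definition of a stack, such as three or more parallel discs at regular intervals, and compare frequencies across the three preparations. Abundant stacks in the complete mixture, with vesicles in the lipid control, indicate that lunapark remodels the lipid into stacked discs under these conditions.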